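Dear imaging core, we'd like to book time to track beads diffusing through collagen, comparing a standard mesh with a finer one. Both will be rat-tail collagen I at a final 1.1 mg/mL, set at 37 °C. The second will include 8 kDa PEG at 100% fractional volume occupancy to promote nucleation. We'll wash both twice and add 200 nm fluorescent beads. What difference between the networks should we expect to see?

Dilution by the PEG stock would be most people's first concern, but your final collagen concentrations are equal.

I'm more interested in the step from encouraging assembly to getting smaller pieces. That follows if an additive mainly creates new starting points, which then share a fixed supply of material. But an additive that works by taking up room can also favor growth and side-by-side association. Nucleation alone can't tell you the final size.

For PEG and collagen under your conditions, the balance is known to favor larger fibers. Your intended fine mesh will be the coarse one, and you could end up relating bead movement to fiber size backwards.

Expect the 8 kDa gels to contain long, thick bundles like those in muscle connective tissue, beyond what even setting at 4 °C produces. The uncrowded gels will be your finest. Heavier PEG at the same occupancy reduces length and width, possibly by making the solution more viscous, but doesn't take them below those of plain collagen.

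You can keep both recipes and exchange their roles. Use roughly 200 mg/mL final 8 kDa PEG for the bundled sample, with an hour to set. If you want a middle point, use 35–300 kDa PEG, recalculated to 100% occupancy. Please bring one washed gel of each kind for confocal reflectance, so we can measure the fibers before you add beads.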